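In at least one human kidney proximal tubular cell line, dexamethasone's effect on erastin-induced ferroptosis reverses with time. Compared with vehicle-pretreated cells, dexamethasone-pretreated cells show more death after 16 h of erastin but less after 24 h. It is tempting to read a single time and treat early sensitization as a head start that will persist. Doing so misses the later protection, just as a late reading alone misses the sensitization.

**How should I set up the experiment?**

By default, keep pretreatment constant and compare against matched vehicle at more than one time. A workable recipe is 1 µM dexamethasone for 16 h, followed by 5 µM erastin for 16 h and 24 h. Measure death by annexin V/7-AAD flow cytometry or LDH release. Confirm rescue with 1 µM ferrostatin-1 and, separately, 50 µM deferoxamine before calling it ferroptosis.

**Why does the direction change?**

Late protection requires the glucocorticoid receptor. The likely explanation is that dexamethasone-induced ferritin stores iron, leaving less to drive lipid peroxidation, although another receptor-driven change, such as altered membrane lipids, could be responsible. Ferritin is already raised while cells are sensitized, so it cannot tell you which phase they are in. Dexamethasone reportedly lowers glutathione in cancer cell lines, which is a possible but unproven cause of the early sensitization in these tubular cells. Iron and antioxidant measurements cannot replace measuring death at each time.

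**How far does this extend?**

In the same cells, dexamethasone also protects against sorafenib and FINO2 at 24 h, but does not change death from RSL3 at 6 h or FIN56 at 48 h. In male mice, pretreatment reduces tubular injury 48 h after renal ischemia and reperfusion without improving creatinine or urea. The reversal itself is unproven with other inducers, glucocorticoids or models, so allow for it there by sampling early and late.

**How do I decide what to report?**

From one plating, compare dexamethasone and vehicle when erastin starts killing and again when death in vehicle-pretreated wells is extensive. Express LDH release as a percentage of the total after lysis. Include no-erastin and ferrostatin-1 wells, and run three independent platings. If the direction flips, report each time separately instead of labelling the drug simply sensitizing or protective. If it does not, add one time (earlier if you saw only protection, otherwise later), then report what you see for the window you sampled.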